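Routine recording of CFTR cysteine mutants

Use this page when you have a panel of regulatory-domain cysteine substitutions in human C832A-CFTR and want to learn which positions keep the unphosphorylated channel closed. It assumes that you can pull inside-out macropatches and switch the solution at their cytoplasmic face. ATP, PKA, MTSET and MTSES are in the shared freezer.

A quick analysis would score every wash-resistant increase as a hit, and might flag the whole panel. MTSET alone makes C832A current about two to three times larger, regardless of PKA. A response of that size does not even demonstrate that your cysteine reacted.

1. **Establish the C832A response before touching the mutants.** Every later decision rests on it. Not all labs see the same behavior, so try each reagent on separate parent patches.
2. **Leave MTSES out of the panel.** Expect heavy, permanent loss of parent current at only 50 µM, which makes normalization untrustworthy. Acidic substitutions or a cysteine-free channel shown to tolerate MTSES are alternatives, once validated.
3. **Hold each patch in 1 mM ATP for three minutes or more.** Omit PKA so that you capture resting activity.
4. **Perfuse MTSET until the trace levels off.** Begin with 50 µM and try more, as your site may react slowly.
5. **Wash with ATP solution, then activate with 75 nM PKA.** These plateaus provide the modified and phosphorylated currents.
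6. **Remove leak and report two numbers.** F is modified current over resting current, and A is modified current over phosphorylated current. F suffers when resting current is minute, while A should largely cancel general stimulation.
7. **Accept a site only if F significantly exceeds that of identically treated C832A.** This separates its contribution from the background's. Gains of around ten- to twentyfold illustrate a hit but do not define one.
8. **Reverse the order on new patches, giving PKA first.** If mutant and parent now respond alike, relief of inhibition is supported, though direct stimulation remains possible.
9. **Make the alanine and lysine substitutions.** Alanine asks whether the original side chain matters, since an adduct may merely disturb its neighbors. Lysine imitates the adduct, but activity without PKA does not prove that charge is the cause.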